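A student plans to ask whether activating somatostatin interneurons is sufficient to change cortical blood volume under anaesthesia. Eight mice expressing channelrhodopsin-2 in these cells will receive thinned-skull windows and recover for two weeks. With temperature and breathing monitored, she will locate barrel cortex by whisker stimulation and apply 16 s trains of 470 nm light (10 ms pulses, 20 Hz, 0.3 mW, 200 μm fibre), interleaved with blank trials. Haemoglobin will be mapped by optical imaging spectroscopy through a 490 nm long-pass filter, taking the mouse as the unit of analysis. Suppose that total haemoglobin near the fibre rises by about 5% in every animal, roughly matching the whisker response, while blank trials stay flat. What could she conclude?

Blank trials exclude drift and spontaneous fluctuations, but they contain no light, so the main question is whether illumination could raise blood volume without channelrhodopsin. Blue light can warm tissue and can relax vessels directly, and both effects depend on dose. Here, 10 ms pulses at 20 Hz give a 20% duty cycle, so 0.3 mW averages only 0.06 mW, or about 1 mJ per train. Peak irradiance at the fibre tip is about 10 mW/mm², and is lower after scattering through the skull. Warming would be roughly a tenth of a degree or less, far too little to explain a response as large as that to whisker stimulation. Direct dilation is harder to calculate, but it is mainly a concern at milliwatt powers, and is unlikely to produce a consistent 5% rise at this exposure.

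Stimulation light could also contaminate the images. The 490 nm long-pass filter removes most of it, and any leakage or reporter fluorescence would add detected light, whereas increased haemoglobin removes it. Such an artefact would also switch with the pulses, while a vascular response builds and decays over seconds, so the two should be readily distinguishable in her recordings.

She could therefore reasonably conclude that optogenetic activation of somatostatin interneurons is sufficient to increase local cortical blood volume under this anaesthetic, by about 5% as measured by total haemoglobin. Applying the same trains to opsin-negative littermates would be a useful confirmation, and would be expected to give little or no response. The conclusion concerns sufficiency only. It does not establish that these cells signal directly to vessels, that they are necessary for the whisker response, or that the similar amplitudes reflect a shared mechanism.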